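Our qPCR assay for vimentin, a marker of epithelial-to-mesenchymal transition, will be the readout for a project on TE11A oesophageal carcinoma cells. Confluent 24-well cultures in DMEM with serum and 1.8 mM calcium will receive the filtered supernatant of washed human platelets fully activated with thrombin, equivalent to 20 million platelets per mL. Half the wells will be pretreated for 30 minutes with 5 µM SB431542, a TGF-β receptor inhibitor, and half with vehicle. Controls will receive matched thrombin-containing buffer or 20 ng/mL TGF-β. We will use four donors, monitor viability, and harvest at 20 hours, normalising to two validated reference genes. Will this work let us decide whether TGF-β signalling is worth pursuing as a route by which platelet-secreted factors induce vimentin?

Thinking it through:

The dose of TGF-β reaching the cells is the first thing that could let us down. Platelets in a millilitre of blood release a few tens of nanograms on clotting, and we are using roughly a tenth as many, so we can expect a few nanograms per mL. Most will be latent, but cells respond to tenths of a nanogram per mL of the active form and have 20 hours to activate more. The response may fall well short of the positive control. Still, adding acid-activated supernatant would answer a different question, since we care about what platelet secretions do as released.

Confluence could also blunt the response, because polarised epithelia with calcium-dependent tight junctions can hide their TGF-β receptors on the basolateral surface. A squamous carcinoma line is much less likely to form such a seal. Moreover, the recombinant TGF-β faces the same monolayer for the same time, so unresponsive cells or a premature harvest would show up as a failed positive control, and we would not blame the platelets.

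Thrombin carried over in the supernatant can signal through its own receptors, and serum brings some TGF-β of its own. Both are present in the matched buffer wells, however. With inhibitor and vehicle on each side, we can ask whether the increase over buffer shrinks, which separates blockade of the platelet effect from a lower baseline.

That leaves the specificity of SB431542. At 5 µM it should strongly inhibit ALK5, but it also blocks the activin and nodal receptors ALK4 and ALK7. This would matter if we were claiming to have identified the ligand, whereas we only need grounds for further work. Viability monitoring and two reference genes guard against mistaking toxicity for suppression, and four donors should reveal a large, consistent effect.

We can be fairly confident that this design will tell us whether TGF-β signalling deserves pursuing, and we should go ahead as planned.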